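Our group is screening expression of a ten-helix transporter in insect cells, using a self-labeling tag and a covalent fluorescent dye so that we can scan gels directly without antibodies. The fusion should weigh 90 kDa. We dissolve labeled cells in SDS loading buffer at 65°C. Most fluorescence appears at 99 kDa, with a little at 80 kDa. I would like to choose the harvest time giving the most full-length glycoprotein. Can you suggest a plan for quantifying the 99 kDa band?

First check whether that band exists without your lysis procedure. The dye reports aggregated and monomeric fusion alike. Warm SDS extraction can shift most of a multipass protein into one neat aggregate band, perhaps a quarter higher in apparent mass. Your 80 kDa species could be the complete glycoprotein, running fast because of how its helices bind SDS.

Take duplicate labeled pellets and treat one as usual. Open the other by freeze-thawing with protease inhibitors, and harvest its membranes with a 30-minute spin at 100,000 g and 4°C. Use 1% dodecyl maltoside in buffered saline plus inhibitors for an overnight extraction at 4°C. Spin out insoluble material, then denature the extract in reducing SDS buffer overnight at room temperature. Scan both samples on one gel.

If gentle handling moves fluorescence from 99 to 80 kDa, the upper species is probably aggregate, and you should prepare the whole screen gently. If nothing moves, it may be a modified form. Size alone is weak evidence for an untested fusion. Confirm your chosen band by mass spectrometry and glycosidase digestion with a mock control.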